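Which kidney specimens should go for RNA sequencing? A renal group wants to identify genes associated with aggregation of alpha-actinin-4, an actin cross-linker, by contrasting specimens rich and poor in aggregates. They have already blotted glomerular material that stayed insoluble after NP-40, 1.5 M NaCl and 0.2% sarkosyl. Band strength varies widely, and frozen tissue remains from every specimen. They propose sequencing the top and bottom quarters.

Assign the sequencing groups from a harsher pellet, shown to lack detectable actin while retaining a known aggregate.

Question 1. How could the existing bands spoil the gene list?

Answer: They may mainly measure alpha-actinin-4 bound normally to surviving actin. Specimens that have lost this pool but gained aggregates could land in the bottom quarter. The genes would then track cytoskeletal binding, and their apparent associations with aggregation could be reversed.

Question 2. How should the specimens be relabelled?

Answer: Extract pilot tissue in the cold with 0.5% Triton, dense sucrose, overnight salt with DNase I, and 0.5% sarkosyl. Tighten the washes if actin survives and relax them if the reference aggregate is lost. Then process every specimen and group by the resulting signal, scoring faint bands blind as positive or negative.

Question 3. What should be checked before sequencing?

Answer: Compare both pellets and total protein for each specimen, since a reversal is only a possibility for this target. Treat negatives as having no detected aggregate, because stringent washing removes some real aggregates too.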